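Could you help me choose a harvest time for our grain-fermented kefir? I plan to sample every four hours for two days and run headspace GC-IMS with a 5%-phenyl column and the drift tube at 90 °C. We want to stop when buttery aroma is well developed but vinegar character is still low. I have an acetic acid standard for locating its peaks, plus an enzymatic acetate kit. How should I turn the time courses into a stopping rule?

Each volatile can produce several peaks, so a time course may follow more than one compound. On one setup, kefir's acetic acid can stay invisible at hundreds of mg/L while ethyl acetate imitates two of its peaks and diacetyl a third. Your vinegar curve could therefore track the buttery aroma you want. Labs get different results, and 5%-phenyl columns don't inherently behave this way, so check yours first.

1. Run the three compounds as separate standards.
2. Assay your samples. If similar kefirs with equal or greater acid lack the candidate peaks, tentatively reassign only those matching your ethyl acetate or diacetyl.
3. Run one kefir with and without its acid doubled, at matched pH. Peaks that stay level aren't measuring acid, while growing ones may still be shared.
4. If diacetyl overlaps, heat the drift tube, hardware permitting. Use 120 °C and repeat all three standards, since that setting isn't established across instruments. For remaining overlap, try a polar column.

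Meanwhile, draw the vinegar curve from your kit, and choose the harvest time by setting it against a resolved diacetyl peak.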